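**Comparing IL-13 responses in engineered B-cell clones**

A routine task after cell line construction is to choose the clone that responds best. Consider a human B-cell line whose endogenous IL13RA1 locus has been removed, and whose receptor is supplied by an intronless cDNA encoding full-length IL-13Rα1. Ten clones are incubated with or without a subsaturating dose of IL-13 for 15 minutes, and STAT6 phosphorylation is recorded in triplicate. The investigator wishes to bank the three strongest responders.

In primary B cells from different people, this readout needs caution. A variably expressed, short-tailed IL-13Rα1 isoform supports phosphorylation yet inhibits later responses, so donors are better ranked by CD23 induction after a day, relative to cells cultured without cytokine.

These clones, however, make their receptor solely from full-length cDNA and have no source of the short form. The ordinary analysis is appropriate. Subtract each clone's unstimulated median pSTAT6 fluorescence from its stimulated value, average the replicates, and bank the three clones with the largest reproducible increases.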